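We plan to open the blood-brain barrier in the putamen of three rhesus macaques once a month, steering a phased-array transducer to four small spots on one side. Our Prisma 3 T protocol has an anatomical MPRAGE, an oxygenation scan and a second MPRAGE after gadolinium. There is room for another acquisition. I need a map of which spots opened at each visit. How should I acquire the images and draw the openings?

Add a T1-weighted 3D variable-flip-angle turbo spin echo scan (T1-SPACE) after contrast. In macaque striatum at 3 T, openings that are hard to see on MPRAGE can appear as distinct bright foci on SPACE, so your present protocol risks scoring open spots as closed. The evidence is limited and visual, results differ between labs, and more accurate outlines have not been established.

1. Keep the pre-contrast MPRAGE for anatomy and registration, and finish the oxygenation scan before injecting.
2. Give gadolinium at 0.2 mL/kg, after confirming that this volume delivers the right dose at your agent's concentration. About 2.5 hours after sonication is a workable time.
3. Acquire both post-contrast scans. For SPACE, use TR 700 ms, TE 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view. Hold the delays after injection constant from month to month.
4. Register the images to the anatomy, search along the beam path for each spot, and outline the enhancement by hand.
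5. Inspect every focus in three planes and against the untreated putamen. SPACE darkens flowing blood, but slow veins can stay bright and capillary blood is not reliably suppressed.
6. Set aside the first two to four sessions for comparing the sequences. Match their resolution, make their durations similar, and alternate which runs first.
7. For each sequence, assess contrast-to-noise between the target and its mirror region, outlines drawn blind, and false foci on the untreated side. If the winner follows scan order, give both the same delay after injection and compare again.

If SPACE wins in both orders, use it for the monthly maps. If it ties or loses, draw them on MPRAGE, with pre-contrast subtraction and vessel masking as needed.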